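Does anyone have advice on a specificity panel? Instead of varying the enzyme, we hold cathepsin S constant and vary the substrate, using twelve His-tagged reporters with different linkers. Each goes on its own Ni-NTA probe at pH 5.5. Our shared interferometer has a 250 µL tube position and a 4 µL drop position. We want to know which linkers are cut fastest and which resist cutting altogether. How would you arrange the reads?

Most people would dip each loaded probe into a tube of enzyme and compare the declines. Unfortunately, even an uncuttable linker will then appear to be cut, since mild acid lets whole reporters slip off the nickel at a few percent a minute.

Read the panel in drops, where that background practically disappears, presumably through recapture of tagged protein. With shaking at 2200 rpm and a single buffer, take each probe through a tube baseline (30 seconds), a saturating substrate drop (try 14 µM for 60 seconds), a tube wash (60 seconds), and a clean buffer drop (30 seconds). Expect a downhill trace in the tube wash and a level one in the buffer drop after the initial jump. Then put 4 µL of cathepsin S in place of that drop.

At comparable loading, score each linker by its linear signal loss per second between about 2 and 10 seconds, subtracting its own drop blank. Evidence across different substrates is thin, so check each reporter with inactive enzyme. If those controls keep sinking, use another capture chemistry.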